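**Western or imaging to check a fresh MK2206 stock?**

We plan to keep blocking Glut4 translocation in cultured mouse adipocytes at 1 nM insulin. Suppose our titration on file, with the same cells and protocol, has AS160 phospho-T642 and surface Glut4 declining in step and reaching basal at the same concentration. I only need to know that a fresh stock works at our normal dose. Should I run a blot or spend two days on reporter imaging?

The blot is enough. Imaging is needed for dosing when you don't know how the band relates to transport, or when you know that they part company. MK2206 can, in mouse adipocytes at this insulin concentration, remove the Glut4 response while some T642 signal stays, and pursuing that signal leads to more drug than necessary. Experience differs from one lab to another, which is why each should compare the readouts locally.

Your titration on file is that comparison. The two responses decline together in the cells and protocol you will be using, so the band is a suitable routine indicator.

Prepare unstimulated cells, insulin with vehicle, and insulin with the fresh stock at your normal dose. Include the old stock if any remains. Keep your usual timings, and quantify phospho-T642 against total AS160 at an exposure within the linear range. If inhibition looks weak, check the dilution and remake the solution. If the ratio drops to basal as your curve predicts, put the new stock into use.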